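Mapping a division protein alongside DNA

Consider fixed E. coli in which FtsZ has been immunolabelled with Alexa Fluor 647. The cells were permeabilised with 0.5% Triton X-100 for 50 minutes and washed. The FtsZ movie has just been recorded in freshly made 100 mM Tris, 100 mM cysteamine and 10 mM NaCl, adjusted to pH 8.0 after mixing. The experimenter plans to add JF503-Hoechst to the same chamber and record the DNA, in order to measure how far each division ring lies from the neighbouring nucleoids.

A distance read from a quick overlay could mistake stage drift or an offset between colour channels for a real gap. Those need the ordinary corrections, but the plan to stay in the same solution is sound.

Rhodamine–Hoechst probes lose precision when they are imaged in PBS on the reasoning that transient binding makes a switching buffer unnecessary. They are dimmer there than in Tris with cysteamine, and JF503-Hoechst gives up roughly half its effective signal. This chamber already holds the brighter recipe, so that loss does not arise. Nor is there any reason to wash out the thiol, because binding events last about as long with it present. The experiment can proceed as intended.

1. Add JF503-Hoechst to 400 pM, diluting it in the buffer already in use. No oxygen scavenger is required.
2. Raise the concentration towards 800 pM if spots are sparse, and stop before they overlap. The best level varies with growth, fixation and permeabilisation.
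3. Illuminate the same field with a highly inclined beam (HILO) at 1–5 kW/cm².
4. Acquire 10,000–15,000 frames at 20–30 ms each, which suits events lasting around 20–50 ms.
5. Fit the spots and record photons per frame and nearest-neighbour (NeNA) precision while the localisations are still unmerged.
6. Confirm that event durations are in the expected range and that localisations accumulate at a constant rate. Then combine consecutive detections of each event.
7. Correct both movies for drift, and align the channels with a multicolour bead calibration.
8. Project both signals onto each cell's long axis. Measure from the centre of the ring to each nucleoid edge, using one definition of the edge throughout, such as half the peak DNA density.

Report the distances together with the precision of each channel and the registration error, and treat gaps comparable to those uncertainties as unresolved.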